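An old mouse can lack most outer hair cells in part of its cochlea, yet its ear emits nearly youthful sounds at the matching pitch. Nobody is sure why, though perhaps the survivors suffice. I take from this reading that an output can outlast most of its apparent source.

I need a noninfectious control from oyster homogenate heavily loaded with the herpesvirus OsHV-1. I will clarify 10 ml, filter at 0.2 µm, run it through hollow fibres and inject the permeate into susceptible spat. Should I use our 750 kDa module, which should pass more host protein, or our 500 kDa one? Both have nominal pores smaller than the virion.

I too am expecting an effect to fall in step with its source, although a remnant may sustain it. Residual virions would be my surviving hair cells, and mortality my undiminished sound. Only the pattern is shared, but my control could kill, making tissue components look toxic.

Whatever the pore sizes imply, 750 kDa can leak about 5% of this virus, enough to rival the full inoculum, probably because both doses saturate mortality. I'll take 500 kDa and accept the likely protein loss. Since its support is thin, I'll calculate genomes per injection by qPCR and compare survival after permeate, feed and seawater. Any qPCR-positive permeate counts as infectious until the oysters show otherwise.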